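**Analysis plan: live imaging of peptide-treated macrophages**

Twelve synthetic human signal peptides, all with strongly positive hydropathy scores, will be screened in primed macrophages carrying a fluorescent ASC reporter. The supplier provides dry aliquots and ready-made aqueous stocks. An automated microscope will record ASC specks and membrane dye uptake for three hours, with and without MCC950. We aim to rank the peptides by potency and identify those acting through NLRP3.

Primary rankings will use dry aliquots dissolved directly in neat DMSO, because aqueous stocks may contain microparticles that understate potency and induce NLRP3 specks after engulfment. Doses will span 0.1–10 µM, sampled most densely at or below 1 µM, with vehicle matched at 1%.

Before any pathway is assigned, working dilutions will be scored for particles at 200×. MCC950-sensitive specks found only with particulate preparations will be flagged as possible artefacts. Because published findings are inconsistent, aqueous stocks will run in parallel to test whether solvent matters here.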